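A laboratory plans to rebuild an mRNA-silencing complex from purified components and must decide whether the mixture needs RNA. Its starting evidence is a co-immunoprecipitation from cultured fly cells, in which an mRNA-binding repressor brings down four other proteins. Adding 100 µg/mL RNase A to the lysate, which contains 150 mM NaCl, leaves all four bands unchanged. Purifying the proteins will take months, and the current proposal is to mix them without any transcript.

Repeat the digestion at 150, 450 and 600 mM NaCl, with an undigested control at each concentration, before leaving RNA out. The reason follows from what contributes to a band.

At a given salt concentration, let P be the partner held per unit of bait by protein contacts, E the amount held by exposed RNA, and S the amount held by RNA sheltered inside compact particles. Without enzyme, partner/bait equals P + E + S. Thorough digestion removes E and leaves P + S. Their ratio is therefore:

R = (partner/bait with RNase) / (partner/bait without RNase) = (P + S) / (P + E + S).

An unchanged band shows only that E is small. It cannot distinguish P from S. If salt loosens the particles during digestion, S becomes E, and R falls for an RNA-linked partner. Salt may also break interactions directly, which is why the denominator must come from the same concentration.

1. Dispense six 900 µL portions of pre-cleared lysate.
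2. Add 3, 63 or 93 µL of 5 M NaCl to two portions each.
3. Supply one of each pair with RNase A to 100 µg/mL, and bring all six to 1 mL with NaCl-free buffer.
4. Incubate them together. Thirty minutes at 25 °C is an unvalidated starting point, to be adjusted by measuring leftover RNA.
5. Immunoprecipitate, wash identically, blot and calculate R, using about four independent lysates.

Read R at the highest salt that the undigested association tolerates. If it drops there, include RNA in the reconstitution. If it stays near one, a protein-only mixture is reasonable to try, especially when another partner leaves in the same tube. If the denominator vanishes, R is undefined and an intermediate concentration is needed.

The packing explanation is inferred from limited evidence, so let these measurements decide whether it applies to this complex.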